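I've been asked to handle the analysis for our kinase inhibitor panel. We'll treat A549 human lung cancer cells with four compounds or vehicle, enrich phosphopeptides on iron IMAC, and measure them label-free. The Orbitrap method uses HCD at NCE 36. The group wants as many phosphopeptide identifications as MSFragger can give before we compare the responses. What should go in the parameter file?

The collision energy decides this for me. At NCE 36, much of the phosphate comes off. My instinct is a hybrid search, with phosphate as both a variable modification and a labile offset, since that covers retention and loss. Yet offsets alone should give me about 15% more spectrum matches than hybrid, and about 30% more than a conventional search. Hybrid would do equally well if these samples were run at NCE 25.

So the important edit is deleting phosphate from the variable modifications. I'll turn on labile mode and enter 0, 79.96633, 159.93266 and 239.89899 Da, restricted to S, T and Y. I'll enable delta mass localization, use a fragment remainder of −18.01056 Da, keep neutral loss removal on, and leave diagnostic and peptide remainder ions blank. Shifts get reported as variable modifications, followed by Percolator and a 1% FDR filter.

A summed offset won't place several phosphates on one peptide. I'll therefore run PTMProphet in lability mode, without the phosphoric acid neutral loss, and check site confidence before comparing compounds.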